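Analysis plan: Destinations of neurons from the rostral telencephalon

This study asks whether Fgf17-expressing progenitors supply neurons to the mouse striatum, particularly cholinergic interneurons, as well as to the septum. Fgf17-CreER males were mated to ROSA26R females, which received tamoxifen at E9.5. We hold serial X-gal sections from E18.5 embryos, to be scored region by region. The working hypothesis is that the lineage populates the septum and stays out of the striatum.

Stained regions will count as recipients. An unstained striatum will not by itself confirm the hypothesis, since signal requires recombination in progenitors and sustained expression in their progeny.

1. Induction will be assessed first. ROSA26R labels most adult forebrain neurons, including striatal projection neurons, under suitable drivers. We will establish that Cre is active before the target neurons arise, remove any neomycin cassette, and compare pulses at E8.5, E9.5 and E10.5. Each marks cells approximately 12 to 48 hours later.

2. The driver will be crossed independently to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. For unknown reasons, ROSA26R appears to leave some neurons unlabeled in this lineage and the Fgf8-CreER lineage, even in late embryos. Support is only qualitative and laboratories report differing completeness, so we will test this directly and apply no correction to counts. ROSA26R will locate the progenitors, which the Tau allele does not report.

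3. The primary comparison will use E18.5 brains with equal tamoxifen treatment and corresponding section levels. Striatal label confined to the Tau cross will be treated as a probable ROSA26R false negative. Further Tau animals will be examined about six weeks after birth for mature subtypes.

4. Those sections will be co-stained for choline acetyltransferase and other subtype markers. Lineage composition equals double-positive cells divided by reporter-positive cells. Labeled share of a subtype equals double-positive cells divided by marker-positive cells. Both will be reported, since a few labeled cells could represent much of a rare population. The best-labeled subtypes will provide an approximate lower bound on recombination efficiency.

5. Label in unanticipated sites will be evaluated with tamoxifen-free controls and in situ hybridization for Cre.

If the striatum remains unlabeled throughout, we will report that no contribution was detected, specifying the driver, pulse days and reporters.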